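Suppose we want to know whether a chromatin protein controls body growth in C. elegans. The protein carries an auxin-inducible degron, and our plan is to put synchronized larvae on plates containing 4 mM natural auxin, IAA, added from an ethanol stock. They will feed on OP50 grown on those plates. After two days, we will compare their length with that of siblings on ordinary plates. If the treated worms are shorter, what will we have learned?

A quick verdict of "required for growth" could blame the protein for a shortage of dinner. At around 4 mM, OP50 grows more poorly with ethanol-dissolved IAA than with K-NAA, the water-dissolved potassium salt of naphthaleneacetic acid. Ordinary NAA in ethanol won't fully restore the lawn. The likely culprit is the solvent, the free-acid form or both.

So begin with 1 mM K-NAA. Make a 250 mM stock in water, refrigerate it, and add 4 mL per liter of agar cooled to about 50°C. Plain plates are now the proper control.

Does that mean we throw out the IAA? No, because the two auxins can give different phenotypes, and neither reliably wins. Pilot both on body length, particularly before believing that nothing happens. Include untagged worms, and give IAA a control with the same ethanol content. Should you need high-dose IAA, compare identically seeded plain, ethanol-only and auxin plates, and try equal portions of concentrated bacteria if the lawns differ.

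For our growth experiment, then, we start on 1 mM K-NAA and go higher only if too much protein remains.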